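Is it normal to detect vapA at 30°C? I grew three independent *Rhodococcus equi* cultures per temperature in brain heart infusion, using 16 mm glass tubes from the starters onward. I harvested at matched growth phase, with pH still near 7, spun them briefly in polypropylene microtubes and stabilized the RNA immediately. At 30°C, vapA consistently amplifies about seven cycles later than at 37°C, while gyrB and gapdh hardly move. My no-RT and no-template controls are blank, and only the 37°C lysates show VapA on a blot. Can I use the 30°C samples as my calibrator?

Yes, you can. A small amount of transcript without detectable protein is just what an uninduced culture should give.

A 30°C calibrator becomes suspect when the cells have grown in plastic, because some lots raise vapA expression enough to erase most of the temperature difference. Yours grew in glass throughout, so that cause is absent. A short spin in polypropylene followed by immediate stabilization is reasonable handling and gives you no reason to repeat anything.

Carry on with ordinary relative quantification. For each gene, subtract the test sample's Cq from the mean 30°C Cq, and raise that primer pair's measured amplification factor to the resulting power. Then divide the vapA quantity by the geometric mean of the gyrB and gapdh quantities.

With near-perfect doubling and steady reference genes, seven cycles corresponds to about 130-fold, which is the expected order of magnitude. Calculate the spread among your independent cultures on the log scale, report it with the fold change, and describe expression at 30°C as low but detectable.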